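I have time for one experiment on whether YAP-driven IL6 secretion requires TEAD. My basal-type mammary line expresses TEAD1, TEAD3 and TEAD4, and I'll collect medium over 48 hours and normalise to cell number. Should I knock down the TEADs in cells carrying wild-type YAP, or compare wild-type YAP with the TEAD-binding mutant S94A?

Best answer: Your second option damages an interface and treats that as removing one partner. Interfaces are often shared, so the outcome sums several losses and makes the chosen partner look too necessary. The lipid carrier ATG2A offers a warning: mutants labelled as unable to move lipids may also be bad at holding membranes together, leaving their failures ambiguous.

In your case, the unlabelled defect is weaker association with the transcription factor SRF, which YAP needs for IL6. You would see induction vanish and blame the wrong protein.

Take the knockdown. S94A hits SRF association along with TEAD binding, and gives the opposite answer to TEAD depletion, which pushes IL6 up in these cells. Use stable shRNA against all three paralogs and a control shRNA, each with vector and wild-type YAP. If CYR61 and ANKRD1 don't fall, the test is uninformative. If they do, and YAP's increase over vector holds or grows, that argues against a TEAD requirement.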